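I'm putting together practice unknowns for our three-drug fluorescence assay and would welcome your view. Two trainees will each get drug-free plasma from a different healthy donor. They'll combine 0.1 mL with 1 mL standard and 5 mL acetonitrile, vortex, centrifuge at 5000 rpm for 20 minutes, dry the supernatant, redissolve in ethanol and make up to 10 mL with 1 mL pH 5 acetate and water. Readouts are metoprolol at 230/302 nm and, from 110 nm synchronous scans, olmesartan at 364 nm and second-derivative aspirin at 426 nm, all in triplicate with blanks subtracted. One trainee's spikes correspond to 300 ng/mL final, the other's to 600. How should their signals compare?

The 600 ng/mL trainee should get about twice the blank-subtracted signal for each drug, assuming both levels are within your linear ranges. That includes aspirin, since taking a second derivative preserves proportionality.

I did wonder about the different donors, because donor and spike level change together, and anything in one plasma that quenched or enhanced fluorescence would skew the ratio. But how much could get through? Five millilitres of acetonitrile removes nearly all the protein, which is the main source of drug binding and ultraviolet absorbance. Whatever survives from 0.1 mL ends up in 10 mL, a hundredfold dilution. That leaves absorbers such as urate at a few micromolar at most, and only the difference between two healthy donors would affect the comparison. That is far too little to obscure a twofold step. The blanks take care of native fluorescence, and the acetate gives both samples the same pH.

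So I'd use the two plasmas as planned and put 2:1 on the answer sheet for all three readouts.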